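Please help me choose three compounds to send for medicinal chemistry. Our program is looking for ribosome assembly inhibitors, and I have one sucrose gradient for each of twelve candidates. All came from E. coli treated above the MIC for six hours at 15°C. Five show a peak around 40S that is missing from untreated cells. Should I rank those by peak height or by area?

Either ranking could send your chemists after compounds that merely damage cells. Similar treatment with the wall inhibitor vancomycin can create a peak where 50S precursors sediment. The effect is poorly documented and lysis is only a suspected cause, so include vancomycin, vehicle and a translation inhibitor when you retest the five.

Add [14C]-uridine at dosing and sample after five minutes, one hour and six hours. Advance candidates whose particles arise early, hold immature rRNA and assembly factors, and chase into finished ribosomes after washout, provided they also leave translation intact.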